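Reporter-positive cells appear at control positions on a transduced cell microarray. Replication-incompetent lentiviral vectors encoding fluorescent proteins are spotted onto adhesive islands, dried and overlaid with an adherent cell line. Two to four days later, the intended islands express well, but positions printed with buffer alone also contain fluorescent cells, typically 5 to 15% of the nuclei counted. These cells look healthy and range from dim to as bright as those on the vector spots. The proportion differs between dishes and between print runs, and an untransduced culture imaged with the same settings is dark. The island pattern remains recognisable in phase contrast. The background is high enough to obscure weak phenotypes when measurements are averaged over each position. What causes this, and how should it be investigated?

The likeliest cause is vector, or loosely attached cells carrying it, being swept between islands during rinsing or seeding. Dried vector seems to stay largely in place if undisturbed, so differences in handling and drying would explain the variability. Next come pin carryover and transduced cells migrating or reattaching elsewhere.

Print isolated GFP and mCherry spots among blanks, some printed before any vector, and add a cell-free gap. Positives that follow print order indicate carryover, which calls for separate pins or better pin washing. Positives that follow proximity or pouring direction suggest transfer in the dish. Test for released vector by transferring medium from a rewetted, cell-free array onto fresh cells and reading at 72 hours. Time-lapse imaging will reveal travelling cells, which need better passivation or earlier fixation.

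Rinsing before seeding or after attachment can worsen transfer. For HEK293 on islands surrounded by cell-repellent polyacrylamide, seed gently onto the unrinsed array, leave it still for 30 minutes at room temperature and incubate in the same medium. Other cells and surfaces may differ, so compare blanks and on-spot expression in rinsed and unrinsed dishes from one print run. If background persists, print less vector, widen the spacing and try anchoring it with polylysine or RetroNectin.

Meanwhile, score individual cells, although brightness alone cannot exclude the strays. If blanks remain too positive for your weakest phenotype, transduce in separate wells.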